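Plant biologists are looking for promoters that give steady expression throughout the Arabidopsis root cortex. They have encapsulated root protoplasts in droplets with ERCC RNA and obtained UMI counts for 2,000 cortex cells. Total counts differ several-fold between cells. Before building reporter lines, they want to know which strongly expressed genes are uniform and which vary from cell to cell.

Begin with a perfectly steady gene that makes up a small fraction p of every cell's transcripts. Droplet i records N_i plant molecules, each counted once through its UMI. If molecules are sampled independently, the gene's count k_i is approximately Poisson(N_i × p).

The spike-ins must be left out of both N_i and the noise estimate. Endogenous RNA follows this sampling model closely when biology is absent, whereas ERCCs can show substantial extra scatter. A curve fitted to them could make a patchy gene look steady.

Across droplets, the raw count has mean μ and variance

var(k) = μ + μ² × var(N)/mean(N)².

Depth alone thus creates apparent overdispersion. A curve fitted to the plant genes would mix that term with real differences between cells. We can instead remove depth algebraically.

Define X_i = k_i/N_i, keeping the linear scale. Its variance is p/N_i, so N_i(X_i − p)² has expectation p in every droplet. Estimate p by pooling:

M = Σk_i/ΣN_i.

Over n cells,

ΣN_i(X_i − M)² = ΣN_i(X_i − p)² − (ΣN_i)(M − p)².

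The terms on the right have expectations np and p. Consequently,

V = ΣN_i(X_i − M)²/(n − 1)

has expectation p, just as M does. **The technical baseline is V = M**, and it contains no adjustable parameter.

Compute V/M for every gene. Obtain its null distribution by drawing many sets of Poisson(N_i × M) counts, and flag variable genes at a controlled false discovery rate. For abundant transcripts, ratios up to about 1 + 0.01μ may still be technical. Strong genes with the smallest excess make the best promoter candidates, although inconsistent lysis can also inflate a ratio.

Finally, graph V against M logarithmically. Rare transcripts should fall along the diagonal, and an upward departure among abundant ones is no reason to refit. The model rests on limited droplet UMI evidence, and findings elsewhere are mixed, so test it by encapsulating well-mixed root RNA, whose genes should stay near the diagonal almost throughout.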